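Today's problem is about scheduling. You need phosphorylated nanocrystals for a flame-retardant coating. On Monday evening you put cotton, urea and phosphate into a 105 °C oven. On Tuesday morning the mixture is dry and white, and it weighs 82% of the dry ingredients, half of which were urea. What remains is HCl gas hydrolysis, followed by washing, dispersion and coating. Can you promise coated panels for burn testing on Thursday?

No, book next week. Your balance should read close to 50%, so plenty of urea remains. Undercured, unwashed cotton goes irreversibly black almost the moment room-temperature HCl reaches it, and you would lose your coating material. Whiteness is no assurance.

Keep heating with ventilation, and keep weighing, until urea and its unstable products have gone and the mass settles near half the dry ingredients. That takes two to three days altogether. Since nobody knows the safe residue level, try a little in the gas before committing the batch.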